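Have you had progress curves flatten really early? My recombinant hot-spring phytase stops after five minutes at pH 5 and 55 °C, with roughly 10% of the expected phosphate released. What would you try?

I would first suspect that the enzyme is dying under assay conditions, since a hot-spring origin does not guarantee stability at pH 5. Check the readout too, because saturation looks identical.

1. Dilute a plateau sample tenfold before colour development. If the calculated phosphate rises, you have exceeded the assay's range, which is easy with malachite green.
2. Add fresh enzyme at the plateau. A second burst points to inactivation. Confirm by preincubating enzyme for ten minutes without substrate, then try 45 °C, pH 6, or 0.01% Tween 20. If it is a beta-propeller phytase, supply 1 to 2 mM CaCl2, avoid citrate and EDTA, and try pH 7. Phytate itself binds calcium and can precipitate protein, so look for haze and try less substrate. A heat-enriched prep may also precipitate at pH 5 without phytate. If yours was heated, spin the preincubated sample and check the pellet by SDS-PAGE. If the enzyme is there, try affinity purification from unheated lysate.
3. If only fresh phytate restarts it, usable substrate has run out. Check the stock's concentration and your expected yield, since many phytases release only three to five of the six phosphates.
4. If neither restarts it, test product inhibition by adding the plateau concentration of phosphate at time zero. Desalt the enzyme if it carries phosphate, and measure the final pH, because sodium phytate is strongly alkaline unless adjusted.

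Run the additions in parallel from one split reaction. Until it is resolved, use less enzyme and take initial rates over the first two minutes.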